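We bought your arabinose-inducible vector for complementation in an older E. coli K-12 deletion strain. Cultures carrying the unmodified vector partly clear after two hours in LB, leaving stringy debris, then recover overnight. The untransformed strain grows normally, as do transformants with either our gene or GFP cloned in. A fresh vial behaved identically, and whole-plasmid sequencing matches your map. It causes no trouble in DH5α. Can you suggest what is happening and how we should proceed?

The likeliest explanation is that the empty vector is inducing a prophage in your strain. Many older K-12 lines carry lambda or phi80, and partial clearing with stringy DNA followed by regrowth fits lysis of part of the population. DH5α normally lacks an active prophage, and its recA mutation blocks the usual SOS route to induction. Since two unrelated inserts cure the problem, the trigger probably lies in the intact cloning region, though the mechanism is unknown. That would also fit the correct sequence, but it needs testing.

The next possibility is that a short peptide made from the polylinker is directly toxic in this background, without any phage. Less likely, if you select with ampicillin, the empty vector may be unstable in this host, so cells that lose it lyse until the drug is destroyed.

To distinguish these, grow fresh transformants in LB alone, with 0.2% glucose and with 0.2% arabinose, alongside the GFP and untransformed strains, reading OD about every six minutes and plotting on a linear axis to catch brief dips. Protection by glucose or worsening with arabinose implicates expression from the promoter. When a culture clears, filter its supernatant and spot tenfold dilutions on a soft agar lawn of a sensitive strain such as MG1655, with 10 mM magnesium sulfate. Many more plaques than from GFP or untransformed supernatants would confirm prophage induction. No plaques favours direct toxicity, although a defective prophage can also lyse cells. If clearing disappears when you omit ampicillin, compare counts with and without it to check for plasmid loss.

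For your complementation, use the GFP construct as the negative control, because against the empty vector even an irrelevant gene could appear to rescue growth. It has the same backbone, grows normally and also controls for the burden of making protein. If fluorescence would interfere, use an inactive version of your gene or delete the cloning site, and check that this control grows like the untransformed strain. Keep glucose in plates and starters, wash it out before induction, and avoid making stocks from recovered cultures, which may contain suppressors. If you do find phage, the strain can still be usable. Removing any FRT-flanked resistance cassettes with FLP may reduce lysis, but the prophage remains, so recheck early growth. Consider rebuilding the deletion in BW25113 if lysis persists or you study stress responses.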